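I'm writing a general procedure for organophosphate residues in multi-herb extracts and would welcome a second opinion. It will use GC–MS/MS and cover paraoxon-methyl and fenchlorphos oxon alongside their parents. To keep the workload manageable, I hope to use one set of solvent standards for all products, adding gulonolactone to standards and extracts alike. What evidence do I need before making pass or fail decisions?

You need evidence for each product that the shared curve doesn't understate residues. Gulonolactone cannot guarantee that. At 0.1%, in Daikenchuto cleaned with C18 and aminopropyl, solvent calibration finds only about half of those two oxons, with perfectly acceptable repeatability.

For every product, fortify final blank extract and solvent at the limit, including protectant. Allow the usual standing period, make three alternating injections of each, and correct for the extract's own signal.

An analyte can stay on the shared curve if extract gives 70–120% of the solvent response, with relative standard deviation up to 20%, and pre-extraction spikes do equally well against fresh standards. Remove it if the response is below 70%, and investigate whatever fits neither rule.

For removed analytes, try matrix-matched calibrants or standard addition, holding samples and standards for the same time. Both still need proving for this particular loss, so challenge them with independent pre-extraction spikes from your lowest to highest reporting level, under the same criteria. Write the calibration that passes into each product's procedure, and base decisions on that.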